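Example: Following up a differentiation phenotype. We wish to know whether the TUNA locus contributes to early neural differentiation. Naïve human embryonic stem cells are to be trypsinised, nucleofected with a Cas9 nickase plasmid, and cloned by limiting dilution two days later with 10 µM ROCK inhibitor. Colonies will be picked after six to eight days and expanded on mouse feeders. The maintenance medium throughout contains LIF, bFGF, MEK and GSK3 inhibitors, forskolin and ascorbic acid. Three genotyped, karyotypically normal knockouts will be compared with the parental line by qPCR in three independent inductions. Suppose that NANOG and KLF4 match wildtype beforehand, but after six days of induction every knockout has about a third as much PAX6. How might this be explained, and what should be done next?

Your knockouts have been through nucleofection and cloning while the parental cells have not, so it is worth asking whether they started induction in a different state. Drift towards primed pluripotency could alter PAX6 timing, but it would have to be substantial in all three clones. They stayed in naïve medium, and KLF4, which falls markedly on priming, matches wildtype. NANOG is less discriminating but agrees. Primed cells also generally enter neural differentiation more readily, so drift would tend to raise early PAX6. I think this explanation is unlikely.

Ordinary clonal variation or off-target editing could also affect differentiation, and one clone with a threefold deficit would be unconvincing. However, three karyotypically normal clones showing the same deficit across inductions, with a nickase limiting off-target mutations, make coincidence a poor explanation, provided they arose independently.

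The likeliest reading is that the TUNA locus promotes early neural differentiation, and that disrupting it reduces or delays PAX6 induction. You cannot yet say whether it acts through its RNA, an encoded peptide or a DNA regulatory element.

Next, I would run a time course to about day ten or twelve with PAX6, SOX1 and OCT4, adding PAX6 staining to distinguish fewer neural cells from lower expression per cell. Include unedited clones from the same procedure, and re-express TUNA in the knockouts. Rescue would implicate a product of the locus, whereas failure would prompt transcript knockdown and repair of the locus to test for a local effect.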